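Anyone growing yeast might suppose that firmer pH control makes for healthier cultures. At neutral pH, however, a moderate dose of citrate-phosphate buffer causes a long, unexplained delay before growth.

Neuroscientists who replace chloride with gluconate can see synaptic vesicles stop acidifying early, and blame the missing ion. Yet with less HEPES the vesicles slowly finish, probably because trapped buffer was setting the endpoint. In each case, a plentiful helper shapes the result.

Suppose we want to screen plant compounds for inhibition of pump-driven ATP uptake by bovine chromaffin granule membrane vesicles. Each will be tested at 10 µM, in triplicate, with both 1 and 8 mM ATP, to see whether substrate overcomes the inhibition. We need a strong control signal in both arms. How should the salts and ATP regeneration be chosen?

One shared medium would be convenient, but its salt, like those buffers, could limit the activity unseen. Here that ingredient is chloride, and simple dilution won't serve, because uptake has an optimum that shifts upward with ATP. The cause is unknown. High chloride would suppress the 1 mM arm, while low chloride would underactivate the other.

Titrate chloride separately for each arm, from 0 to 100 mM, against concanamycin blanks. Expect peaks near 5 mM and, more tentatively, 10–20 mM. Judge by uptake, since membrane potential largely outlasts it. Balance with acetate, as about 3 mM sulfate or phosphate halves uptake. Phosphoenolpyruvate does so at about 20 µM, so regenerate with creatine phosphate and creatine kinase.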